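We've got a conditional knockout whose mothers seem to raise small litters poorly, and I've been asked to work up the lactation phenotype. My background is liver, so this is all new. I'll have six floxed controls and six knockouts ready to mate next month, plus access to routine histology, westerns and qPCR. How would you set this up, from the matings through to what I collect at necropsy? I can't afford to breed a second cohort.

I'd follow pup growth on standardized litters and collect every dam at lactation day 10, which gives you function and tissue without splitting your six per group. Mate the females at 8 to 12 weeks to proven wild-type males, check plugs and house them singly in late pregnancy. Mate a few CD-1 females alongside to supply foster pups.

Call birth day 1, and record live and dead pups, milk spots and nesting. By day 2, give each dam six to eight age-matched foster pups, which removes litter size and pup genotype as explanations. Otherwise, equalize their own litters. Weigh dams and litters at the same time daily, and treat the dam as your replicate. Agree on pup welfare endpoints beforehand, and if a litter fails, collect that dam immediately with a stage-matched control.

Around day 8, estimate yield by separating the pups for three hours and weighing them before and after 30 to 60 minutes of suckling. Afterwards, you can milk the dams under anesthesia with oxytocin, following your approved protocol, and freeze the milk.

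Leave pups on until necropsy, because milk stasis changes signaling within hours. Take serum, photograph all five gland pairs and note which teats are suckled, since unused glands regress. Weigh and analyze the thoracic (number 3) and inguinal (number 4) pairs separately, plus any abnormal gland, because one pair can involute (regress) early while another looks nearly normal. Keeping sides consistent, spread one number 4 on a slide for a carmine whole mount. Remove the lymph node from the other, fix a strip in formalin for 24 hours and snap-freeze the rest in pieces. Fix one number 3 and freeze the other, trimmed of muscle.

Start with H&E, comparing genotypes within each position. Sparse alveoli suggest poor development, small ones retaining large lipid droplets suggest failed secretory activation, and distended ones suggest poor ejection. Follow at both positions with qPCR for Csn2, Wap and Lalba, and westerns for pSTAT5, pSTAT3 and cleaved caspase-3. Alveolar loss with reduced pSTAT5 and a rise in the other two indicates premature involution. Confirm deletion, and check keratin 8 or 18, since a fattier gland dilutes every epithelial signal.

If you have any Cre-only females, include them, because some lines, particularly certain MMTV-Cre lines, impair lactation by themselves.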